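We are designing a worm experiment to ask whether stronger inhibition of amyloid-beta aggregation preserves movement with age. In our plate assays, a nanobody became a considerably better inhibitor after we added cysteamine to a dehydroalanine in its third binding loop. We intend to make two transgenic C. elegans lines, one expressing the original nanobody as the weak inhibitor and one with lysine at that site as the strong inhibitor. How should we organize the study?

First establish that you have a strong inhibitor the worms can express. Your plate data describe a chemical product containing D and L residues at that site, possibly with an altered loop conformation. The worms will make only L-lysine, which may perform no better than the original, or worse. Equal movement in the two lines could then persuade you that stronger inhibition is useless when you had never tested it.

Before injecting anything, purify the lysine nanobody and put half through the same chemistry. Titrate both halves alongside the original and the adduct. The treated half checks for a processing effect, but the untreated half must qualify, because it represents what the animals make. Require the adduct's dose response and mechanism, using unseeded curves for nucleation and roughly 30% seeds for elongation. Evidence on such substitutions is sparse, so let this assay decide.

If lysine qualifies, build lines with matched expression and score movement blind. Otherwise, find and validate another encodable inhibitor, or redesign the study around delivering the chemically modified protein.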